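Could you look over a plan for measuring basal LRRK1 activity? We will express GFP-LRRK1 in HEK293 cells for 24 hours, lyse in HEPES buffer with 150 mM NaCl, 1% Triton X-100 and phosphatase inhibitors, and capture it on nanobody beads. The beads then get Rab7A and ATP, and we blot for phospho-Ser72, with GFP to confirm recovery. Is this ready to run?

Your enzyme has to work after extraction, yet your only check is that it's present. A buffer can release a protein efficiently while impairing its function, and the band will look the same either way. Here, a strong GFP signal beside weak phosphorylation would persuade you that resting LRRK1 is less active than it is.

That is what 1% Triton does to LRRK1: recovery is normal but activity is low, possibly because an active multimer comes apart. Lyse in 0.3% CHAPS instead, or the costlier 1% digitonin, and keep Triton out of the washes. Both leave activity closer to that of recombinant enzyme. The evidence is limited, so gauge the difference on matched dishes first. If you also want to blot cellular phospho-Rab7A, keep Triton for those samples, since the milder detergents extract only about half as much Rab7A.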